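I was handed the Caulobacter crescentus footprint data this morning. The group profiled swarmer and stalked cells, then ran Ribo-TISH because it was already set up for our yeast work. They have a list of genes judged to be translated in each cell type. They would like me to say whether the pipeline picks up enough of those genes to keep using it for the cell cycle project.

My first instinct is to look up each gene's stop among the calls. But what would a hit prove? A call spanning just the last tenth of a gene has that same stop, and Ribo-TISH tends to produce such fragments in bacteria, perhaps partly because triplet periodicity is weak. I could end up approving a pipeline that rarely returns whole genes.

So I need gene and call to overlap by 70% of each one's length. With coding coordinates, I'll run this and its equivalent for stalked cells:

`bedtools intersect -u -s -f 0.7 -r -a swarmer_genes.bed -b swarmer_calls.bed | wc -l`

That count over the list's size is my sensitivity. I don't know how severe truncation is here, and 70% is just a working convention, so I'll also report `-f 0.01` and `-f 0.9`. Steady values would reassure me about length. A collapse would send me to the browser to distinguish nested pieces from overlapping neighbors.

I'll also request untranslated labels, since the share left unmatched would give me specificity.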